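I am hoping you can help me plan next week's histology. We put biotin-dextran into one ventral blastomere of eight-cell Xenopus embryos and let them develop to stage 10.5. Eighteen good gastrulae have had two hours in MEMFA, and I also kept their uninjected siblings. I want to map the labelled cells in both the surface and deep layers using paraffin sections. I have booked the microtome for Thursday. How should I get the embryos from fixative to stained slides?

Most people would clear such tiny specimens for half an hour to avoid brittleness. In gastrulae, that risks a crumbling interior, perhaps because packed yolk retains alcohol that blocks the wax. **Overnight xylene** is reported to give better sections.

On Tuesday afternoon, start 24 hours in 70% ethanol. On Wednesday, give one hour each in absolute ethanol and absolute isopropanol, then leave the embryos in pure xylene at room temperature for 12–16 hours. On Thursday, infiltrate with paraffin for one hour at 65°C, embed, and section at 8–10 μm.

Take slides through xylene, absolute ethanol and 70% ethanol, two minutes apiece, into Tris-buffered saline (pH 7.5). Incubate overnight in streptavidin–alkaline phosphatase (1:5,000) at room temperature. Wash, equilibrate in phosphatase buffer (pH 9.5), and develop in 10% BM purple overnight at 4°C, protected from light.

The evidence is only qualitative, so rehearse with the siblings this week and inspect their vegetal yolk and blastocoel roofs. If centres are soft, investigate incomplete dehydration, clearing or infiltration before reducing the xylene time.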